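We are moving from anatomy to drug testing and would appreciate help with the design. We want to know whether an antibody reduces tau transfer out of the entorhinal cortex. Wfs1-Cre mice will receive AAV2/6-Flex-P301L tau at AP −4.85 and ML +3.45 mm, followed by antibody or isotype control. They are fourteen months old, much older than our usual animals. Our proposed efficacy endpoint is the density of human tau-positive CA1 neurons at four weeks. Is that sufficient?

A slightly deep injection could pass for a working antibody on that endpoint. In Wfs1-Cre mice, DV −3.3 mm directs spread selectively to CA1, while DV −3.7 mm shifts it toward the dentate and weakens CA1 labeling. CA1 counts can therefore fall without any treatment effect.

Aim for −3.3, but recalibrate first, because the evidence is limited and may not carry over to older mice. Inject age-matched animals with a Cre-dependent reporter at each depth, stain for Wfs1 and reelin, and choose the site whose axons reach CA1 stratum lacunosum while sparing the dentate molecular layer.

Randomize treatment. Afterward, map injection centers and ventral extents blind to treatment and hippocampal signal, and compare arms only within a placement class.

Score both subfields in sagittal sections about 0.9 to 3.2 mm lateral, counting somata per area with at least twice the signal of negative neurons in that image. If CA1 minus dentate density is negative, suspect ventral placement. Also verify mainly entorhinal tau at one week, and check CA1 for stray viral expression by in situ hybridization.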